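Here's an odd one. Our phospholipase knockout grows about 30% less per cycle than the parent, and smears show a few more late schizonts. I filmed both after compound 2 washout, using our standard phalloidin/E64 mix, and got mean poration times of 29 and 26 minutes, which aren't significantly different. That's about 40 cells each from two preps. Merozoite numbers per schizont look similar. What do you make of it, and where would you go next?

My best bet is a modest egress defect that this assay misses. Extra late schizonts with normal merozoite numbers would fit that, and E64 blocks the final red cell rupture and dispersal, where a phospholipase could well act. I wouldn't exclude a poration delay either. E64 can itself delay and scatter vacuole rupture and poration, which may hide a difference between lines even when both are treated alike. That effect varies between labs and the masking is less certain, so check it in your lines. Also, your replication is really two preps, and time from washout includes a variable wait for egress to start. The means also omit any cells that never porated.

First, reanalyse the movies you have. Score the fraction of all mature schizonts that turn positive and, if you have transmitted light, the interval from vacuole rupture to phalloidin entry, though a match under E64 won't establish normal timing.

Next, I'd film both lines without E64, using DIC every 5 seconds for 60 minutes after washout. Start within about 4 minutes, as egress may come much earlier than you're used to. Use at least three independent, tightly synchronised preps, alternate which line goes first, and score blind. Record the fraction that egress, the times from washout to vacuole rupture and on to release, and whether merozoites scatter or remain clumped in membrane. Failed or messy release could cost you 30% without shifting mean timing. Run separate E64 dishes from the same preps to see whether the gap between knockout and parent shrinks.

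Alongside that, add equal numbers of purified, washed schizonts to fresh red cells at about 2% parasitaemia and 2% haematocrit, both static and shaken. Count rings and remaining schizonts at the start and after 2 and 4 hours. Leftover schizonts point to egress, whereas normal rupture with fewer rings per ruptured schizont points to dispersal or invasion. Rescue by shaking would favour a release or dispersal problem.

The other good candidate is a slightly longer cycle, which also leaves extra schizonts on smears and is hidden when compound 2 lets stragglers catch up. Start from a 1 to 2 hour invasion window and sample every 2 hours from about 40 hours, without inhibitor. A delayed ring curve reaching the same plateau means slower development. If all that is normal, follow ring survival over the next day.

Before investing in lipidomics, confirm the phenotype with a second clone or complementation.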